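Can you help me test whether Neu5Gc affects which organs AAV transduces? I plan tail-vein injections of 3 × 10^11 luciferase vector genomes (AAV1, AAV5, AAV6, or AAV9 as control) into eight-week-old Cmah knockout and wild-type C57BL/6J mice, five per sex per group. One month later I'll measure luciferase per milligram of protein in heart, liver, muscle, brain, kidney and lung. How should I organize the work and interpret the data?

CMAH converts CMP-Neu5Ac to CMP-Neu5Gc, upstream of the sialyltransferases that set linkage. AAV1 and AAV6 use α2-3 and α2-6 sialic acids, AAV5 uses α2-3, and AAV9 uses galactose. Could the knockout also change linkage availability? The transferases remain intact and accept either donor, so the main effect is replacement of Neu5Gc by Neu5Ac on the same glycans. Modest linkage shifts are unlikely to drive a large transduction difference, and the extra Neu5Ac is part of your intended comparison.

Your design needs 80 mice, plus a few uninjected animals for background. Use one titered lot per serotype, balance genotype and sex across injection days, and assay tissues blind within the linear range. Analyze log luciferase per milligram for each organ, including sex and a genotype-by-serotype interaction, and correct for multiple comparisons.

Higher knockout signal with AAV1, AAV5 or AAV6, alongside unchanged AAV9, would indicate that having Neu5Gc in place of Neu5Ac limits transduction, while lower signal would indicate that it helps. Brain normally contains little Neu5Gc and should change little. Similar signals with tight confidence intervals would argue against a substantial role.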